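Unchanged fluorescence from a DNA repair reporter invites the verdict that a drug spares repair. The reporter should glow only after an added enzyme cuts it and the cell mends it. But a drug can raise the glow without that enzyme, possibly by causing breaks itself, and conceal real inhibition.

Similarly, anti-androgens can brighten a viability dye in hormone-deprived prostate cancer cultures whose cell number has not risen, probably because each cell processes more dye. Both treatments have their own route to the signal.

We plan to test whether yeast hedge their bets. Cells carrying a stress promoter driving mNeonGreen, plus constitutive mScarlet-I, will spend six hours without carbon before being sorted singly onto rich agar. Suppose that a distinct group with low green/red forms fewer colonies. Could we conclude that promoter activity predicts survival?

Starvation, like those drugs, may reach the readout directly. Here it subtracts signal, so ailing cells could appear to have neglected their stress response.

Glucose withdrawal strongly acidifies some yeast, and these cells regrow poorly. The acid probably quenches mNeonGreen, while mScarlet-I stays bright despite a similar quoted pKa. The supposed result could therefore appear with identical promoter activity throughout.

Repeat with mScarlet-I as the reporter, dividing red by forward scatter in unbudded singlets. Replace mNeonGreen with the pH sensor pHluorin2 to identify acidic cells. Pursue a promoter explanation only if the groups still differ in red/scatter, allowing for their different growth.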